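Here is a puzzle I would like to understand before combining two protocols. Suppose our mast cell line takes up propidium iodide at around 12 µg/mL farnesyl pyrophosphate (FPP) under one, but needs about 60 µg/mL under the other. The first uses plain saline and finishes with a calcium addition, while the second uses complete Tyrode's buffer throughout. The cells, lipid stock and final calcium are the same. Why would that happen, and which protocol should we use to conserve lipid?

A quick write-up would blame calcium for precipitating the FPP and credit the late addition with preventing it. Your protocols could not establish either claim, because they differ in both composition and order.

A gap like this does occur in a mast cell line. Killing depends on extracellular calcium, and still the physiological buffer can require several times more FPP. Pyrophosphates can form poorly soluble calcium salts, and concentrated FPP can precipitate in Tyrode's, so lost lipid is one candidate. Another is that cells become more sensitive in saline, which has no magnesium, glucose or pH buffer. Neither is established as the cause.

Run three 0–60 µg/mL titrations on one plate. Use Tyrode's, saline with calcium already present, and calcium-free saline that gets CaCl₂ ten minutes after FPP. Bring all to 2 mM calcium, start each clock once both reagents are in, and check for precipitate while reading for an hour.

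If late calcium needs the least lipid, keep that protocol. If the two salines beat Tyrode's equally, use saline with calcium first. Otherwise, use Tyrode's.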